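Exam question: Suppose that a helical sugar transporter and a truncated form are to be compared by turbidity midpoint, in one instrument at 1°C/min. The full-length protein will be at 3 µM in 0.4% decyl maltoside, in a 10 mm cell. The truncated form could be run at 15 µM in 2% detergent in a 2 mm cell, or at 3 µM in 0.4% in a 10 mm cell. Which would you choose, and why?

Model answer: Irreversible aggregation depends on heating rate, but every sample here shares one ramp.

The short cell, however, is compensated for by multiplying both solutes fivefold. Molecules respond to the concentrations around them, and two opposing influences can change by different amounts although their sources stay in proportion.

Here extra transporter should hasten aggregation, while extra detergent might delay it. For one β-barrel in LDAO, the net result is a higher midpoint, possibly because spare micelles keep proteins apart. A helical protein might instead be destabilised by more detergent. The direction is therefore uncertain, but either shift would be wrongly attributed to the truncation.

I would choose the 10 mm cell, since equal detergent-to-protein ratios do not establish equivalent scans. To confirm that 3 µM and 0.4% are suitable, I would vary protein about fivefold with detergent fixed, and separately vary both about eightfold with the ratio fixed, because the two slopes may have opposite signs. Provided that folding is good, the transition complete and the trends linear there, I would run both forms at that composition.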